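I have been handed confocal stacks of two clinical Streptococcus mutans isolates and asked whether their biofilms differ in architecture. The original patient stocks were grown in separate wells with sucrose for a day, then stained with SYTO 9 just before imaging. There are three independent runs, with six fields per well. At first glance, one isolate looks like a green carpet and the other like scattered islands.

Could the fluorescence explain the islands? That would worry me if the cells had grown with reporter constructs, since an mCherry construct may clump one isolate and leave another untouched. The evidence is sparse, but biomass assays cannot rule it out, so I would make both isolates in both colors and image each alone first.

These are unmodified stocks, though, and they met the dye after their biofilms had formed. I have nothing to rebuild. I will measure coverage, aggregate size and thickness, summarize each run, and compare the isolates directly.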